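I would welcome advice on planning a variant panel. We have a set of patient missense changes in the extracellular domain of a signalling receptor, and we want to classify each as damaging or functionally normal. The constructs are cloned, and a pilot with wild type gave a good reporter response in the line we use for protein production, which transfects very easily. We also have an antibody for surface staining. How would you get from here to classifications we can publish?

A variant's measured activity depends on the cell that makes it. A production line such as HEK293 EBNA can show normal signalling and surface expression for a receptor that fails elsewhere. Better folding may be the reason, in which case knocking out endogenous receptors would not help.

1. Choose a disease-relevant host and an unrelated non-production line. This is the decision that matters most. You can screen in your current cells, but retest every apparent normal in these two.

2. Flag changes at cysteines, glycosylation sites and buried positions, which could disturb folding.

3. Give every host wild type, empty vector, benign variants, a binding-defective variant and, if available, a mild folding or glycosylation mutant. A host that passes that mutant cannot support normal calls. The binding control cannot substitute, because it should fail everywhere.

4. Establish a wild-type signal in each host. Titrate DNA below saturation, serum-starve, and include unstimulated wells, since serum or cell-derived ligands can drive signalling. If the full-length receptor expresses poorly, as BMPR2 can, a short form lacking the cytoplasmic tail may work, but it cannot assess tail variants.

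5. Correct readings for transfection efficiency and calculate (variant − empty vector)/(wild type − empty vector) within each host. Keep constructs, readout and timing the same, and measure surface expression in all of them.

6. Draw thresholds from each host's benign and pathogenic controls. A variant is functionally normal only if it passes in both non-production hosts, and damaging if it fails in both, regardless of the production line. Other patterns are host-dependent or indeterminate.

7. Where hosts disagree, compare surface-to-total receptor ratios and glycan maturation.

Support for this masking effect is narrow. Its frequency is unknown, the folding explanation is untested, and assay differences may contribute. You can check it by running your production line in parallel under identical conditions. That line remains useful for making protein and detecting strong binding defects.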